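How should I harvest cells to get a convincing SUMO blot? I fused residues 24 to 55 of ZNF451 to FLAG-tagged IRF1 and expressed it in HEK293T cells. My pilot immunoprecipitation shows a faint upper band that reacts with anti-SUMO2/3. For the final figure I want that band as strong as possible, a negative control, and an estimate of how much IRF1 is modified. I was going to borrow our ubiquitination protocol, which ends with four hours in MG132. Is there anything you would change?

Yes, drop the MG132. SUMO chains can send proteins to the proteasome, so the drug sounds protective, but it can reduce modification driven by this module. The probable reason is that SUMO2/3 gets trapped on other proteins, leaving less for your fusion. The module may feel that shortage keenly because it uses two SUMOs, one for transfer and one on the back of the E2.

1. Express the fusion for 24 to 48 hours, with unfused IRF1 and a noncleavable linear IRF1-SUMO2 standard in separate wells, all FLAG-tagged.
2. For your negative control, mutate both SUMO-interacting motifs in the module. A single mutant can still work in cells.
3. Give a spare fusion well 5 µM ML792 for four hours. This blocks the SUMO E1, so real conjugates should vanish.
4. Lyse in cold Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide.
5. Immunoprecipitate with anti-FLAG, since whole lysate can hide modification, and blot for FLAG and SUMO2/3.
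6. Calculate R = SUMO2/3 signal / FLAG signal. Your R divided by the standard's R approximates the modified fraction, though multiple SUMOs per molecule inflate it.

The evidence against MG132 is narrow and results differ between labs, so check IRF1 in a separate experiment. Compare vehicle, MG132 (20 µM, four hours), cycloheximide (30 µg/mL, started 30 minutes earlier) and both drugs. Measure R, total fusion, ubiquitin conjugates and free SUMO2/3, using a gel that retains small proteins. If R and free SUMO drop while total fusion stays level, suspect depletion, and examine the pellet to exclude insoluble conjugates. A target that really undergoes SUMO-dependent degradation may accumulate instead. Put the drug back only if it clearly improves your signal.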